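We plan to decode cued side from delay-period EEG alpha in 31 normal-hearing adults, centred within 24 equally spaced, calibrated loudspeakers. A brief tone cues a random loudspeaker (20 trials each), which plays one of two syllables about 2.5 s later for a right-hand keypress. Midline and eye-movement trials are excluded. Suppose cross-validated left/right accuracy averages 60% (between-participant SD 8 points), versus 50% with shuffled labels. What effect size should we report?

Report Cohen's d = 1.25, alongside the raw effect: 60% accuracy, 10 percentage points above the shuffled baseline (95% CI about 7 to 13 points).

The d is that 10-point advantage divided by the 8-point between-participant SD, treating each person's shuffled baseline as essentially 50%. The standard error is 8/√31, or about 1.4 points.

Some loudspeaker positions are harder to hear from than others, but that would need to differ systematically between left and right to drive this decoder. Your calibrated array is symmetrical, hearing is normal and positions are sampled equally. The responding hand is also constant, and the analysed alpha precedes the syllable, so the estimate stands.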